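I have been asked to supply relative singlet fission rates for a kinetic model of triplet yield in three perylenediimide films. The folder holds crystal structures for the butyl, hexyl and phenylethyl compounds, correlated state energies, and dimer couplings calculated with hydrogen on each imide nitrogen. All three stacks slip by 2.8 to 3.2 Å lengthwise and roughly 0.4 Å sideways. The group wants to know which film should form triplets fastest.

First I must put the chains back and see whether they lie over the neighbouring π core, as these slips suggest. Where they do, I will recompute the coupling with the chain kept through the contacting atoms, at least to ethyl, preserving its crystal orientation and the packing.

Those atoms can raise or lower the coupling V by up to about twofold. My rates scale as V² exp(−ΔE/2kT), with ΔE the triplet-pair energy minus the singlet energy, so the inherited couplings could put a rate out fourfold and favour the wrong film. I can keep the energies, which tolerate hydrogen caps. A quick methyl check would give false comfort, since methyl also misses the contact.

Ethyl has had little validation, so for each packing with contacts I will compare its coupling with the complete substituent's at one affordable level, extending the cap if needed. Every run will include both charge-transfer configurations and examine both bright and dark excitons. If the rate differences do not clearly exceed the leftover truncation error, I will report the films as unresolved.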